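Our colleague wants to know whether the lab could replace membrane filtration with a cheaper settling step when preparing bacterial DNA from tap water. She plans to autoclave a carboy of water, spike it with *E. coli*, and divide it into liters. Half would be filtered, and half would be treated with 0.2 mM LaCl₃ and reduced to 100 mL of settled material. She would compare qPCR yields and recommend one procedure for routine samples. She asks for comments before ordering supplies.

The share of bacteria that settles with lanthanum depends on the water, and autoclaving can change it greatly. Capture above 60% in autoclaved tap water can become roughly 10% or less in the same supply without autoclaving. Since the retained fraction is a tenth of the sample, that amounts to no enrichment. Her design could therefore favor a procedure that fails on routine samples.

She should choose the flocculation recipe in water straight from the tap before comparing it with filtration.

First, she should spike four non-autoclaved liters with about 10⁶ CFU of *E. coli* each. Two receive 20 mM sodium bicarbonate, and then all four receive 0.2 mM LaCl₃. After 20 minutes of mixing and an hour of settling, she should transfer the upper 900 mL to a clean vessel, homogenize the bottom 100 mL, and run qPCR on DNA from each fraction. Multiplying each concentration by its volume gives the copies in that fraction. Capture is the floc copies divided by the sum of both.

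Where lanthanum alone fails, bicarbonate raises capture by an amount that varies with species, to around 80% or more for spiked *E. coli* at this level. Whether that holds in supplies of different alkalinity remains open, and some tap water gives good *E. coli* recovery without it. She should omit it if lanthanum alone exceeds 60%, and include it if it clearly improves a value near 10%.

Next, she should run the chosen recipe alongside filtration, using one batch of spiked, non-autoclaved water. Here she needs the total target copies recovered per starting liter, corrected for the portions extracted and assayed. The floc share cannot substitute for this, because it does not measure absolute recovery.

She should recommend flocculation only on the strength of that second comparison, and keep filtration if neither recipe meets the lab's detection limit.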